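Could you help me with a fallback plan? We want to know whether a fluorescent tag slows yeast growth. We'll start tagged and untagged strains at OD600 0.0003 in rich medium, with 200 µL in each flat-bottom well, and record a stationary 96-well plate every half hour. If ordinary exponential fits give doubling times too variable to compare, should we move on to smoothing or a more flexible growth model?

I would look first at what is being fitted. Your curves will come from a small window onto widely spaced cells that never move. Descendants pile up around each founder, so such a signal reflects the layout of the piles as well as the amount of growth.

Each well will have its own pattern of yeast microcolonies, and hence its own distorted curve. Light escaping between them should also make the OD too low, by an amount that is poorly known. Because the pattern persists from read to read, smoothing won't remove it, and you might declare the tag harmless simply because its cost is buried in scatter.

Change the inoculum instead, preferably before the first run. Reproducible static curves need cells settled into a continuous sheet, which you get with log-phase cells near OD600 0.01, measured on a standard spectrophotometer, in your 200 µL. Test 0.005, 0.01 and 0.02 in at least four wells each, and examine the floors the next day. Adopt the lowest density with even coverage and superimposable curves, then apply your ordinary fit.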